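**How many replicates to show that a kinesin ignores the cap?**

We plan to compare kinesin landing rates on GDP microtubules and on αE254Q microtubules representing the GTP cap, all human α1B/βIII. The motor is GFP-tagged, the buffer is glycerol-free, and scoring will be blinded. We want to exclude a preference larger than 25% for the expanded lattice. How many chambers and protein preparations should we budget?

**Best answer**

Every replicate will inherit the same stand-in, assembled entirely from one modified building block. When a modification repeats across a tightly packed structure, its effects probably add up to change the whole, and replication cannot average that away.

Here the affected property is the very one you are testing. Pure αE254Q is expanded by about 0.8 Å per dimer, roughly half the best estimate for the cap. A motor that senses spacing could look indifferent because you offered it too little contrast. The mutant's curvature and frequent 12-protofilament tubes could also shift landing in either direction.

So budget first for a better substrate. Mix about 20% αE254Q with 80% αE254N at 10 µM total in 1 mM GTP. Tune the ratio to wild-type growth speed, staying at or below 30% Q, then verify wild-type-like nucleation and stiffness and a majority of 13-protofilament tubes. Check the incorporated ratio by mass spectrometry of pellets. Run a pilot with, say, three independent preparations, and calculate your final numbers from the variation between those validated mixtures.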